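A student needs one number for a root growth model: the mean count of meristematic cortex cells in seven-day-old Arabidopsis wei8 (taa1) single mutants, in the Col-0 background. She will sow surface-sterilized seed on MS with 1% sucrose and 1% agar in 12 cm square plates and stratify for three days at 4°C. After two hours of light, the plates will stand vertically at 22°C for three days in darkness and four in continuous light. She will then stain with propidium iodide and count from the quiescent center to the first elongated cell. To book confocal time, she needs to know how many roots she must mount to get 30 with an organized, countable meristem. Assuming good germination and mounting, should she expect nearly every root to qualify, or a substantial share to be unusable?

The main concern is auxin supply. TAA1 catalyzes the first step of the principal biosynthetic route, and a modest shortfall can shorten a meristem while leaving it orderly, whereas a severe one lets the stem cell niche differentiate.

Which side of that boundary will her seedlings fall on? With TAR1 and TAR2 retained, a modest shortfall is the natural guess. But severity belongs to a genotype in a particular environment, and she is fixing both a plate orientation and a change of lighting. Taken one at a time, vertical growth, three dark days and four light days are all routine, which tells me little about their combined effect on a root with reduced auxin synthesis.

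Deduction stops there, and the rest comes from limited experimental evidence on this line. Standing the plates vertically through that dark and light sequence greatly worsens the wei8 phenotype. The roots lose their downward direction and meristems degenerate, much as one would expect of wei8 tar2. Why this happens has not been established.

A substantial share is therefore likely to lack a countable meristem, and she should plan on mounting well over 30. Because the proportion needs measuring in her own hands, she should first book a short session to classify about 20 randomly chosen roots from her exact protocol as organized or degenerated. That yield sets the main booking, so that ten usable roots would imply at least 60 mounts and five would imply at least 120. Her final cell count should be labeled as applying to organized meristems under these conditions.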